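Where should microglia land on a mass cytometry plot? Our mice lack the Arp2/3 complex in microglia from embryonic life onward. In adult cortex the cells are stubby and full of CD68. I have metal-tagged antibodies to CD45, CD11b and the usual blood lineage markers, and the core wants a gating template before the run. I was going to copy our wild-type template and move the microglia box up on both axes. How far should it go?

Keep the box at low CD45 and open it across the whole CD11b axis, after removing other lineages. Despite looking reactive, these mutants can remain CD45-low and separate into a CD11b-high group and a much dimmer one. Metal tags read the same surface proteins as fluorescent ones, so your shifted box could miss both groups. Locate background by omitting the CD11b antibody, gate any separate groups, and report low/(low + high) per mouse. The evidence comes from a single model, so measure CD45 against your controls, since a small rise remains possible.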